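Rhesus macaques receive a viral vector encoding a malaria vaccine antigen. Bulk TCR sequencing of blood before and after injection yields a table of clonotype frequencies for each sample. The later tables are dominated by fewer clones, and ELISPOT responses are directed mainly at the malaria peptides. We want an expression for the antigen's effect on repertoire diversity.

Every expansion alters the frequencies p, including those ELISPOT never tests. Thus D = exp(−Σ p ln p) reflects them all.

At equal depth, define each animal's L = log10(D_after/D_before). Vaccinated animals average B + A, where B covers vector preparation, handling and time, and A is the antigen's increment. Limited mouse evidence suggests B can approach −1, nearly the whole drop.

Sequencing matched empty-vector animals measures B, giving A = mean L(vaccine) − mean L(empty).

Because D ignores clone identity, A can be near zero despite real responses. Therefore also compare V/J usage and the share held by clones above 1%.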